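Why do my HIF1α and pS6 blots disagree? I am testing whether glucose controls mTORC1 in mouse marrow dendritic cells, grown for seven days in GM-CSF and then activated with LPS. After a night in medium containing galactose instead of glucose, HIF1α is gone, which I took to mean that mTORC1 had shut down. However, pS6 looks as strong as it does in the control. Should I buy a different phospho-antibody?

Your antibody is probably fine, because mTORC1 normally stays active in these cells on galactose. They cease producing nitric oxide, their mitochondria are freed from its inhibition, and respiration covers their ATP needs. AMPK, which would restrain mTORC1 during an energy shortage, is never triggered. HIF1α disappears anyway because, besides needing mTORC1, it needs glucose through another route that is still unresolved.

To answer your question, **take glucose away without putting another sugar in**.

Start with 8 hours of LPS in ordinary medium so that glycolysis can support early activation. Wash, then transfer to media prepared with dialysed serum, as ordinary serum brings its own glucose. Try 10, 4, 2, 0.5 and 0 mM glucose. Going down to 2 mM prevents HIF1α accumulation, but you must find the mTORC1 threshold yourself. If you can afford just one deprived sample, choose 0–2 mM.

Retain 10 mM galactose to help distinguish energy stress from other needs for glucose. Add a glucose-plus-galactose control, which should behave like glucose alone, and a 20 nM rapamycin control to define background mTORC1 signal.

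Roughly 20 hours after the transfer, count viable cells and blot pACC, pS6K, pS6 and HIF1α from the same lysates. Low glucose should increase pACC, indicating active AMPK, and sharply reduce pS6K and pS6. Galactose should remove only HIF1α. Back up that loss with Phd3 qPCR, since the Hif1a transcript is a poor guide to the protein.

Finally, check the explanation on a flux analyser. Subtract acidification after 2-deoxyglucose from the basal rate to get glycolysis, which should drop in galactose. Subtract oxygen consumption after oligomycin from the basal rate to get ATP-linked respiration, which should climb.

The evidence is qualitative and limited to this culture system around a day after LPS. Hypoxic cells may activate AMPK even on galactose, so always include pACC.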